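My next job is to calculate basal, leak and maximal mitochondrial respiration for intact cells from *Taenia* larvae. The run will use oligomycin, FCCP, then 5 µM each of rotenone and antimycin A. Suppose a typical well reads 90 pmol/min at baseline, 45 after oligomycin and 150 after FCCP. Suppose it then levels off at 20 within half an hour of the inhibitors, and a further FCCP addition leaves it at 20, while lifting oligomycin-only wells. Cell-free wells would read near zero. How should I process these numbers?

I should use the standard subtraction, taking the final plateau as non-mitochondrial oxygen consumption.

The reason I stop to think is that rotenone and antimycin can leave oxygen consumption unchanged in intact larval tapeworm cells whose mitochondria are working. That behavior is thinly documented, in germinal layer cells of one *Echinococcus multilocularis* strain, and its cause is unknown. When it happens, the final reading still contains respiration, and subtracting it makes the cells look inactive.

My trace would answer that concern directly. The rate drops from 150 to 20, levels off, and cannot be raised by an uncoupler that works in other wells. The inhibitors have blocked respiration in this preparation, so the usual calculation applies.

First, I will keep the regimen that produced the block, which is 5 µM of each inhibitor with half an hour to settle. Readings taken while the rate is still falling would overstate the background.

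Second, I will average the plateau readings within each well and use that value for that well alone. In this example it is 20 pmol/min.

Third, I will subtract it from each earlier stage. Basal mitochondrial respiration is 90 − 20 = 70 pmol/min. Leak respiration is 45 − 20 = 25 pmol/min. Maximal respiration, provided the FCCP dose is the one that gives the peak response, is 150 − 20 = 130 pmol/min.

Fourth, I will repeat the arithmetic for every well and then summarize the replicates. My methods paragraph will give the inhibitor dose, the waiting time and the lack of response to further FCCP, so that a reader can see why the remainder counts as background.

I have no reason to replace these absolute rates with a relative measure. For this well, I will report basal, leak and maximal respiration as 70, 25 and 130 pmol/min.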